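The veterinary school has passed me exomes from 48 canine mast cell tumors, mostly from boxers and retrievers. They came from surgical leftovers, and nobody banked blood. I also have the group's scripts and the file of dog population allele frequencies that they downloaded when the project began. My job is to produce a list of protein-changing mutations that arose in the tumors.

The usual move would be to drop everything above 5% in that file and keep the rest, but this treats unlisted alleles as rare. A catalog can miss a very common allele entirely, perhaps through poor coverage, indel calling or conversion between assemblies. I could end up reporting a boxer polymorphism as a hotspot.

With human exomes, a newer release can raise removals by tens of percent. I do not know whether that size carries over to dogs, so I will annotate one call set with both old and current releases and calculate 100 × (new removed − old removed) / old removed.

For the real list, I need normalized calls and the latest canine exome, genome and breed panels available. Exceeding 5% in any one will exclude a variant, and empty lookups will stay labeled unknown. Highly recurrent survivors get another search in an independent breed resource.

Then I will review the exclusions for lost mutations and flag candidates for which most carriers show 40–60% variant reads. I should also ask whether the owners can provide cheek swabs, because confirmation needs each dog's normal DNA.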